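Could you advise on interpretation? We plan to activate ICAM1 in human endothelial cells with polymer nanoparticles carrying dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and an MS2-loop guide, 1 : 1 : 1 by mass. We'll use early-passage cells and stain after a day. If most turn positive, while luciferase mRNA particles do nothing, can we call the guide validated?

You would be attributing a signal to its trigger while loading cells heavily with the machinery that produces it. Enough machinery can give output with no trigger at all. Pharmacologists see this when an overexpressed, spontaneously active receptor engages its downstream partner before they add a drug.

Your trigger is the guide, and your machinery includes MPH. In T cells given lipid particles, too much MPH can activate promoters untargeted, for reasons still unproven. For your system that is only a suspicion, but ICAM1 responds to NF-κB, and p65 is an NF-κB subunit. Luciferase particles wouldn't reveal it, so you might validate a dud.

To settle it, titrate MPH independently against a scrambled MS2-loop guide. Start near 0.8 : 0.00625 : 1, in your order, and span MPH from your present amount to a thousandfold less, plus zero, leaving the other RNAs fixed. Run both guides at each level. Call yours validated if it clearly beats scrambled at a dose where scrambled looks much like untreated cells.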